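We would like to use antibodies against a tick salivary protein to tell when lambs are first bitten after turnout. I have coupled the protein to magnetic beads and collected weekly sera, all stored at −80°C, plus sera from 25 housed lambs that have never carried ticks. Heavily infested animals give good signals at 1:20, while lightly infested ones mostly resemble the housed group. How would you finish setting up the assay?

Find out first whether complement is concealing the light responses. When active, it can weaken bead signals severalfold, enough to erase a marginal result while heavily infested lambs still test positive. Extra dilution can help with plentiful IgG, but it is unlikely to recover the sparse IgM that marks an early response.

Divide some early, peak, late and housed-lamb sera, and heat half of each neat at 56°C for 30 minutes. Titrate both halves together, twofold from 1:20 to 1:160, for IgM and IgG. Masking is likely if heating multiplies the signal clearly more in exposed lambs than in housed ones.

Give each isotype, treatment and dilution its own threshold, equal to the housed lambs' mean plus three standard deviations. Heating may raise their readings too. Check that blank beads stay low and heated titrations slope downward.

Results across labs are mixed, and heating may do little in ruminants. If it sharpens the distinction between lightly bitten and housed lambs, use it throughout, starting at 1:20. If not, leave it out.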